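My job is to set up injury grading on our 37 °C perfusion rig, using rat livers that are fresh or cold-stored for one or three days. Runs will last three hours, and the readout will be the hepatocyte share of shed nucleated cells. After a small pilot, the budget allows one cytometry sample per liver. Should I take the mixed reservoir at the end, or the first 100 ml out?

The first outflow is tempting, since it ought to carry whatever loosened in storage. But one option sums the release over hours, and the other catches a moment. A momentary sample is a fair guide only if it catches a comparable part of the release in every group, and damage itself may change what is ready to emerge intact.

For my livers, the danger is that the three-day group has few whole hepatocytes ready to leave when flow starts. At 21 °C, such livers begin with a share about eightfold below that of one-day livers, and supply their intact hepatocytes later. Perhaps the loosest cells have already burst, or perhaps detachment takes time. If the pattern holds on our rig, the early sample would have me calling the worst group mildly injured.

I'll provisionally choose the reservoir, which ranks the groups properly at 21 °C. That means diverting 100 ml, recirculating about 400 ml for the full three hours under fixed pressure limits, and sampling before any rinse. Warmth could alter both shedding and cell survival, so I'll spend the pilot on initial, recirculated and final-flush fractions from all three groups. If the reservoir share climbs at each step in storage time, it becomes our single sample.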